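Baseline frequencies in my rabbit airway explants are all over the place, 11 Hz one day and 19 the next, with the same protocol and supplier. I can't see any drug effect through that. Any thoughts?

My first bet is temperature at the tissue. Beat frequency shifts by very roughly 0.5 to 1 Hz per degree, so the difference between a barely warmed preparation and one at 37 °C could cover much of your range. The controller can read correctly while a draught, fresh buffer or an immersion objective cools the explant. Put a fine thermocouple beside it under real recording conditions, then hold it within half a degree, prewarm every solution and use an objective heater if needed.

Next is time since handling. Dissection, rinsing and fluid shear stimulate cilia, partly through ATP release, so an early baseline can be high. Allow about 30 minutes after mounting, keep any perfusion constant, and start only when three readings five minutes apart agree within about 10%.

Then check the bath. Bicarbonate medium turns alkaline in room air, and a small warm volume evaporates quickly. Gas it with 5% CO2 or use 20 mM HEPES at pH 7.4, adjusted at 37 °C, and cover the chamber. Also rinse off mucus before equilibration, and keep the airway region and time since death consistent.

To separate these, follow two or three explants from one rabbit for an hour, logging temperature and checking pH at both ends. Frequency that follows the probe points to heating, a fall to a plateau suggests handling, and continued drift suggests the bath. Large differences between fields mean you need more sampling. Record at 200 frames per second or more, and check a few values against a kymograph, since software can pick a harmonic and 19 is not far from twice 11.

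Some variation between rabbits will remain, so measure the same five to ten fields before and after the drug, alongside a vehicle-treated explant from the same animal. Analyse change from baseline with the rabbit as your n. Include 10 to 100 µM ATP at the end as a positive control, because cilia already near their maximum can hide a stimulant's effect.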